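A falling percentage of gene-edited cells might suggest that the edit is harmful. Yet after delivery with polyethylenimine, even a harmless edit can dwindle. The edited cells probably received the most toxic reagent, and their less exposed neighbours outgrow them.

Whenever a label travels with a burden, multiplication can make it rarer, and its decline invites the wrong explanation.

Worked case

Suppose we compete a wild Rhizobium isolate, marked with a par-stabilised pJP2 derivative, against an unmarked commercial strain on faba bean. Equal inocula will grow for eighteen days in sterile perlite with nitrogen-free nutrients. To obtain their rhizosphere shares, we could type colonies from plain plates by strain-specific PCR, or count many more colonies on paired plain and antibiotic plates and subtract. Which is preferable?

Resistance, like the edit, is followed through generations in which nothing protects its carriers. Unlike the edit, it can also leave a lineage altogether, so finding no growth penalty would offer little reassurance. Subtraction assigns every plasmid-free descendant to the commercial strain. At half retention, an equal competitor would appear threefold worse.

Choose PCR typing. RK2 par genes fail to keep these plasmids in some wild Rhizobium isolates, and antibiotic sensitivity cannot distinguish the resulting cells from competitors. Alongside the mixture, inoculate plants with the marked isolate alone. On day eighteen, plate without selection and patch at least 100 colonies onto antibiotic. Adopt the cheaper subtraction method only if retention is near 100%.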